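Two peaks appear in an X-ray map where three fluorine atoms ought to be. It is tempting to blame disorder, but during weeks of crystal growth in ethanol and water, a ring's trifluoromethyl group can actually become a carboxyl group. The crystal holds a new compound.

Now picture a rack of mouse blood on ice. Within a couple of hours, much of the arginine can be gone and ornithine can have doubled, probably through the enzyme arginase. Neither the vial nor the ice bucket stops reactions merely because we regard it as storage.

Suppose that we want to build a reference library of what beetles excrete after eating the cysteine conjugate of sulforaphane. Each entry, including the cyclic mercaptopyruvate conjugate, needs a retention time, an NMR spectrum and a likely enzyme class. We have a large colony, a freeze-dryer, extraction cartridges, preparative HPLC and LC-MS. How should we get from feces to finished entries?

Notice that NMR calls for purified material, and purifying takes time in solution. Over that time, the least stable members of a mixture drain into their products. Our fractions are the crystallisation vial, an early metabolite is the arginine, and the mercaptopyruvate conjugate is the ornithine. We risk omitting one entry and confidently writing "aminotransferase" beside another.

Here is the fact you couldn't have guessed. That conjugate forms spontaneously during purification from a 4-amino analogue, one dalton lighter, with the cysteine nitrogen still attached. Having it in a bottle does not show that transamination happened.

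So let LC-MS of fresh crude extract define the list. To isolate the analogue, freeze-dry the feces, extract with pure water, wash with dichloromethane, go straight to preparative HPLC, and freeze-dry again. This only reduces conversion, so reanalyse at every stage. Leave the enzyme column blank until you have fed the [¹³C₃,¹⁵N]cysteine conjugate. If the analogue retains the heavy nitrogen, enter amino-group oxidation as proposed, and mark the following step as spontaneous.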